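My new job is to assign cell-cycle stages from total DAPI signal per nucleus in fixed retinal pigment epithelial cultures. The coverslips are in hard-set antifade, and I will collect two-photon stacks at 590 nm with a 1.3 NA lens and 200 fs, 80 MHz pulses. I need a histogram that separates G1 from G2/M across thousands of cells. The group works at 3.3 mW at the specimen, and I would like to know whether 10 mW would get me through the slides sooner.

Dye lost during a stack will look like missing DNA, so I do care about fading. What I need to know is how much I lose by the time I have enough photons for a tight histogram.

Applying the cubic rule from other dyes would give about 27 times faster bleaching, and I'd abandon the idea. But fixed, mounted DAPI under these conditions bleaches only 3–9 times faster for a tripling inside 2.5–10.5 mW. Ninefold goes in my budget.

Signal follows roughly the 1.7 power, which would make it 6.5 times greater and put the calculated bleaching per photon at 0.5–1.4 times its present value. That scaling only holds to about 7 mW, though. Beyond it the gain eases off, largely from reversible saturation, so 10 mW could cost more. The real slides stay at 3.3 mW until I've done the following on a spare.

First, I'll fix the detector gain so that the brightest mitotic cells remain on scale at 10 mW.

Second, I'll move to six fields that have seen no light and take a brief picture of each at 3.3 mW.

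Third, I'll image three of them over and over at 3.3 mW, and the other three at 10 mW, until I can measure the decline in both.

Fourth, I'll subtract background, add up each nucleus's counts frame by frame, and divide by its brightness in the brief picture. That matters here, since a G2 nucleus supplies about twice the counts of a G1 nucleus and would otherwise seem more durable.

Finally, I'll plot the share of starting signal left against those adjusted totals and examine the nuclei for damage.

If 10 mW leaves as much signal or more at equal totals, with nuclei intact, I'll use it for every coverslip. If it leaves less or harms them, the whole series gets 3.3 mW.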